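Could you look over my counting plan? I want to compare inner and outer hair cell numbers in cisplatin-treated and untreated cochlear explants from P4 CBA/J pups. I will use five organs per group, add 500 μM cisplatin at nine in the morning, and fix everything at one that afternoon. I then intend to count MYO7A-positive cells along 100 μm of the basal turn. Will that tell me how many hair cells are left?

A MYO7A count works only while the hair cells that are present still stain. In neonatal mouse cochlear explants, that fails after a full day in 500 μM cisplatin, when the signal is barely detectable although nearly all the cells remain. Your exposure lasts four hours, and at that point MYO7A is still usable in this preparation, even at 750 μM. Your plan is therefore sound. Fix at one o'clock, count the MYO7A-positive inner and outer hair cells, and compare the treated and untreated groups with each organ as one replicate.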